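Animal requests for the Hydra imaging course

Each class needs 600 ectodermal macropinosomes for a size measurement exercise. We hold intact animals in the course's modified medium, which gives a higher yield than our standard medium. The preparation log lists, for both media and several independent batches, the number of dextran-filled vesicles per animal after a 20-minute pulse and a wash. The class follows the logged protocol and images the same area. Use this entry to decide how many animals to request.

A hasty request would leave the class short if it treated a rise in actin cups as a rise in vesicles. Cups can linger or fail to close, and gadolinium in intact Hydra increases them without a detectable gain in filled vesicles. When only cups have been counted, requests must rest on the control vesicle yield. Our log counts dextran retained after washing, which is the very thing the class needs. Use the higher yield and request fewer animals as usual.

1. Find the mean vesicle count per animal in modified medium for each logged batch, and average those means. Animals from one batch share their handling, so one large batch should not dominate the estimate.

2. Divide 600 by that average and round up. For example, a yield of twenty would call for thirty animals. No correction for cup closure is needed, because cups that failed never entered the count.

3. Add the normal spares for damaged or poorly mounted animals. Let the spread between batches guide the margin, since a class may receive a below-average batch.

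4. Prepare intact animals in the modified medium, and use the logged dextran concentration and 20-minute pulse. The recorded yield applies to those conditions, and a different preparation may have a different baseline.

5. Wash the animals before mounting them. This removes free dextran, so that students measure material that has been engulfed.

6. Relax each group in 2% urethane only when a microscope is free, and image immediately. Urethane is cytotoxic, so animals should not wait in it.

7. Image the standard area and keep a running vesicle total. A smaller area would lower the yield per animal, and the total tells you whether to mount the spares.

8. Enter the day's counts in the log, so that the next request reflects the current culture.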